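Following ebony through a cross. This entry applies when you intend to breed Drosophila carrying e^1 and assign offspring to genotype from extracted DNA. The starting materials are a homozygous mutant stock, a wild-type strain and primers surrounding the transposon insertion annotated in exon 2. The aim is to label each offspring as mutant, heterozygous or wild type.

Reading bands straight from the annotation can label mutants as wild type, because Bloomington e^1 stocks #1658 and #8443 give an approximately normal-sized product at this site.

1. Test your stock before crossing, since outcomes are not consistent across labs. Use dark homozygotes, known heterozygotes and wild type, because their genotypes are independent of the PCR.
2. Include a no-template reaction, because stray DNA can mimic a normal allele. Decontaminate and repeat if it amplifies.
3. Retain the assay if it distinguishes all three genotypes, since that is what the cross requires.
4. If mutants yield nothing, amplify another locus to exclude bad DNA. Then try long-range PCR or a transposon primer to obtain a positive signal.
5. If mutants or heterozygotes appear normal, move to e^11 (Bloomington #497), because its deletion shortens the flanking product by around 500 bp. Where e^1 is essential, try new primer positions first.
6. Validate any replacement with your own extraction, since even e^11 is unproven in heterozygotes and single flies. Begin crossing when every control reads correctly.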